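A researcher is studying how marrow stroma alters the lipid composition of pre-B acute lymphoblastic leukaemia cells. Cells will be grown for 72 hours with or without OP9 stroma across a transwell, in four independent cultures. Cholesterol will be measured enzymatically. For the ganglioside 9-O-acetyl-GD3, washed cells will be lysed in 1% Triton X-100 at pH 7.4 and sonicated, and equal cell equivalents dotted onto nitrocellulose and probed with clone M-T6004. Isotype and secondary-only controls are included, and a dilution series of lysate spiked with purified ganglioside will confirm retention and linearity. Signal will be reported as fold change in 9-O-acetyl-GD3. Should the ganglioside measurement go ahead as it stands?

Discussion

The reported quantity is a change in one lipid, so the dot must retain that lipid, preserve its epitope and owe its signal to that molecule. Each requirement can be checked against the design.

Retention is a reasonable concern because Triton can interfere with binding to nitrocellulose, but the spiked dilution series tests this in the actual lysate. Preservation matters because the O-acetyl ester is lost in alkali, but brief handling at pH 7.4 should cause little hydrolysis. Contamination by OP9 cells could give signal from the wrong source, but the transwell separates the populations and the leukaemia cells are washed. None of these warrants a change.

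Molecular identity is harder. M-T6004 recognises a carbohydrate epitope, a terminal 9-O-acetylated sialic acid linked α2,8 to a second sialic acid. That structure caps acetylated GD3, but it can also occur on lymphocyte glycoproteins. A sonicated Triton lysate contains those proteins, nitrocellulose binds them efficiently, and a dot provides no separation. Stromal factors could plausibly alter glycoprotein expression or sialic acid acetylation, changing the signal while the ganglioside stays constant, or masking a real lipid change.

The controls cannot reveal this. Isotype and secondary-only dots detect nonspecific binding, whereas this would be specific binding to the same epitope on another carrier. The spike shows that ganglioside is detectable without showing what produces the endogenous signal. Four cultures would simply replicate the ambiguity. The glycoprotein contribution in these cells is unknown, so it remains a risk, but one that bears directly on a claim about lipid composition.

The measurement should therefore be changed before it proceeds, a judgement that can be held with fairly high confidence. Extract equal cell numbers with chloroform and methanol, remove the precipitated protein, and immunostain the extract with M-T6004 after thin-layer chromatography beside the purified standard. Omit any alkaline clean-up, which would destroy the acetyl group, and calculate fold change from the matching band.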